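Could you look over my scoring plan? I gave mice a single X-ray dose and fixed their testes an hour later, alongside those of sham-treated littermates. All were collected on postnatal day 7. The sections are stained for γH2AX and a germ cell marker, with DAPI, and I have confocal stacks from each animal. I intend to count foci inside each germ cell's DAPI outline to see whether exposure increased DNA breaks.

Go ahead with whole DAPI outlines. They become questionable in spermatids, where anti-γH2AX may cross-react with the acrosome pressed against the nucleus, something no-primary and sex-body controls cannot reveal. That possibility is unconfirmed and labs disagree, so in older animals you would check with an acrosome marker and mask only where signals overlap. Your day 7 testes have no spermatids yet, and therefore no acrosomes. Count foci throughout each germ cell nucleus, apply one threshold to both groups, and compare the per-animal means.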